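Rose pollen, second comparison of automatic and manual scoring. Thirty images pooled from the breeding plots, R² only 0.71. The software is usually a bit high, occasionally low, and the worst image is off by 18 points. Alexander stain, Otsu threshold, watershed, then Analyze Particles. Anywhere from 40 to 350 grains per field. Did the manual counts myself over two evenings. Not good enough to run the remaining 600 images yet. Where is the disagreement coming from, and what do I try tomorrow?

My best bet is that Otsu is missing pale aborted grains, which shrinks the denominator and pushes viability up. It also picks a new cutoff for every field, so the error varies. Clumps are the next suspect, since watershed can merge or oversplit grains in crowded fields, giving errors in either direction. My own scoring may also have drifted between evenings.

Tomorrow I'll start by overlaying the particle outlines on the five worst images and comparing viable and aborted counts separately. If aborted grains are absent from the mask, I'll correct the background, use a fixed threshold that catches everything, then classify each grain by color. If they're in the mask but uncounted, I'll lower the size and circularity limits. If errors grow with crowding, I'll fill holes before watershed and exclude unresolved clumps from both counts. If the viable count is too high, I'll look for small purple blobs, probably expelled cytoplasm, counted as extra grains. Some grapevine cultivars produce these, though rose may not. If they're there, I'll raise the minimum area for purple objects only, to just below the smallest real viable grain, which keeps the small aborted ones.

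Then I'll recount ten images blind, five from each evening, to see how well I agree with myself. Sparse fields deserve less weight, because at 40 grains each mistake is worth 2.5 points.

R² depends on the spread of viabilities, so I'll judge by the differences instead, sorted by genotype because pooling can hide a bias in just a few. I'll run the 600 once 15 fresh images show bias under about two points and most errors within five. Failing that, I'll train ilastik or Labkit on viable, aborted and background, or try Cellpose if clumps are the problem.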